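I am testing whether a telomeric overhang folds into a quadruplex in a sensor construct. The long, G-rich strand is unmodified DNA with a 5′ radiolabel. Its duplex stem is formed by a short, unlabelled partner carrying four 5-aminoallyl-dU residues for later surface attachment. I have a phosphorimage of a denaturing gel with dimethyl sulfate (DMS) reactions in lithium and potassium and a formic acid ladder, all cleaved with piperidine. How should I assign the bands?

Read the ladder as A+G and the DMS lanes as G, in the standard way. Aminoallyl-dU adds bands to both reactions when it lies in the strand being detected. Yours is entirely in the unlabelled partner, whose fragments are invisible on the phosphorimage, so it adds nothing to your count.

Anchor the numbering on a distinctive cluster and expect gaps at C and T. After subtracting background and normalising to total lane signal, calculate 1 − (potassium intensity / lithium intensity) for each overhang guanine. Protection across the tracts would support a quadruplex.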